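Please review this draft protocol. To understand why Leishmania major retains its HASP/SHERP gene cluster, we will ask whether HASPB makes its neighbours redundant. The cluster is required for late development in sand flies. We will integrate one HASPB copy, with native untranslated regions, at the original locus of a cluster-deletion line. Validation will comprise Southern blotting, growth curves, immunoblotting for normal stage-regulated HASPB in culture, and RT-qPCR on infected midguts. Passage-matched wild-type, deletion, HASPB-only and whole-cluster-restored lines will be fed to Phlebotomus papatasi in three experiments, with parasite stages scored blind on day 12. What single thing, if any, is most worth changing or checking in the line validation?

I need the validation to make either outcome interpretable. If HASPB alone restores late development, its neighbours are dispensable for that phenotype. If it fails, I would want to conclude that they contribute something HASPB cannot, but that follows only if enough HASPB protein was present in the fly at the right time.

Could the construct be misplaced or amplified? The Southern blot covers that. Growth curves would expose a general fitness defect, and passage matching limits differences from prolonged culture. The whole-cluster line tests whether the deletion background can still be rescued, although it cannot tell me whether the isolated HASPB copy works.

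That leaves expression. The native locus and untranslated regions are reassuring, but Leishmania transcribes its genes polycistronically and regulates them largely through RNA processing, stability and translation. Removing the neighbours changes the intergenic context, so I cannot assume normal regulation. The immunoblot shows that the protein appears in response to culture conditions, which only partly mimic the signals in a midgut. RT-qPCR samples the right environment, but normal transcript levels can coexist with very little protein. The line could therefore pass every listed check and still fail to rescue simply because it makes too little HASPB in the fly. I would then wrongly credit the neighbours, and all three experiments would repeat the error.

The immunoblot antibody could close this gap, provided it works on fixed cells. I have to think about timing, because arrested parasites on day 12 might lack HASPB merely because they never reached the stage that makes most of it. The comparison needs matched stages, starting when the protein first appears in controls.

I would add HASPB immunofluorescence on midgut-derived parasites over that window, against wild-type and whole-cluster parasites, with the deletion line setting background. Without comparable protein there, failed rescue carries a real risk of being an expression artefact, and I would not read it as evidence that the neighbours are needed.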